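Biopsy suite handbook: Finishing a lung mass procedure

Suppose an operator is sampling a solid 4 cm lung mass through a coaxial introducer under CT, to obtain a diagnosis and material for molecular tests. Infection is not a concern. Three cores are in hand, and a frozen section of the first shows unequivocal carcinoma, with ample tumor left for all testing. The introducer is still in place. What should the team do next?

Cores sample narrow strips of a lesion, so they miss about one cancer in ten in solid masses. A cell block from a post-core aspirate recovers roughly half of those misses.

1. Note the frozen section result. It establishes carcinoma, leaving no missed cancer for an aspirate to recover.
2. Send the remaining tissue for routine histology and molecular work, because it holds enough tumor for both.
3. Withdraw the introducer without aspirating and begin normal aftercare, since the biopsy has met both its aims.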